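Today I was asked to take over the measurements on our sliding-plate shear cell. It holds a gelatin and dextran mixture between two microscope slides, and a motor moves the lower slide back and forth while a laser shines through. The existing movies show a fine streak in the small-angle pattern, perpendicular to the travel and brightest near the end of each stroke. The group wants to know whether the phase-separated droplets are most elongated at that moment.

The end of the stroke is where strain peaks, but it is also where one particular patch of slide reaches the beam. Scattering from that glass could repeat every cycle and look just like droplet stretching. Adding crossed polarizers would not rule it out.

On a rotational instrument I would take blanks at several plate angles. Here the equivalent is to image the empty cell at positions along the entire stroke, especially both ends, with the optics and camera settings unchanged. A single blank at the rest position could miss the streak entirely.

If the empty cell streaks, I will clean or shift the slides and repeat the experiment. For artifacts that remain, I will size sectors from the blanks and exclude them from every frame before computing intensity against azimuth. Anything beneath them stays unresolved.

I do not know whether this cell has the problem at all. If every blank is clear, and the streak survives cleaning and a fresh loading and follows deformation reproducibly, I will keep it as evidence of micron-scale elongation.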